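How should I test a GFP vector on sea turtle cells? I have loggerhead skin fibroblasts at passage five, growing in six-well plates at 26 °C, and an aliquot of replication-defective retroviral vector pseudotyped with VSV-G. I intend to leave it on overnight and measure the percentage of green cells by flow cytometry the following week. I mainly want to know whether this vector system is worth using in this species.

Put the plate at 37 °C while the vector is on the cells. Leave it there for 12–20 hours, using biosafety level 2 practices, then feed with fresh medium and move it back to 26 °C until your cytometry session.

Using your normal incubator feels kinder, but these fibroblasts are hard to transduce at the temperature they grow at. You could end up rejecting a perfectly good system. With the warm incubation, expect roughly a third to turn green. People suggest that integrase prefers mammalian temperatures, or that uptake is faster, though neither idea has been tested here. The procedure works regardless, and you don't need to run a temperature series for loggerhead skin cells.

Do reserve a well without vector on the warmed plate, and another on a plate that stays cool. They give you negative samples for gating and let you see how well the cells recover from the heat. Tolerating one night says nothing about living at 37 °C permanently, so set a reminder and bring them back the next morning.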